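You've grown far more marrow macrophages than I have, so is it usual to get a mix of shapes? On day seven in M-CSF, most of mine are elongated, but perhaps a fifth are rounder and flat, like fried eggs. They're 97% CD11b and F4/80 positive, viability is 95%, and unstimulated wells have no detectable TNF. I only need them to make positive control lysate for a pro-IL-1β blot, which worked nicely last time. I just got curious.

Yes, that's entirely usual. Marrow macrophages grown in M-CSF are commonly a mix of spindle-shaped cells and flatter, rounder ones. Shape varies with local density, attachment, maturity and whether a cell happens to be migrating.

You'll sometimes see the fried egg look described as a sign of activation, because LPS and interferon-gamma produce it, but shape alone says little. With your purity, viability and undetectable TNF, the culture sounds healthy, so make the lysate just as you did last time.

If you're stimulating with LPS, have a look before you lyse them, and you'll probably see that more have flattened out.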